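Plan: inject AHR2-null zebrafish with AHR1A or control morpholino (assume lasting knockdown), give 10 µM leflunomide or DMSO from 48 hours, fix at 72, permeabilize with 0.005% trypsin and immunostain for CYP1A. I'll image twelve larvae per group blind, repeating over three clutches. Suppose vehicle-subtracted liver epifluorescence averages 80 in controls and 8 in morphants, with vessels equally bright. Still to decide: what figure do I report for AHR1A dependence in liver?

The quantity wanted is the fraction of leflunomide-induced liver signal lost when AHR1A is knocked down. Provided each injection group has its own DMSO value subtracted, basal staining and yolk autofluorescence are already removed, and the calculation is (80 − 8)/80, or 90%.

One concern is antibody access. The liver lies deeper than the trunk vessels, so equally bright vessels do not prove equal penetration after mild trypsin treatment. However, the control signal of 80 shows that this protocol reaches the liver. Explaining the result by access would require a roughly tenfold deficit confined to morphants processed in the same way, which is unlikely. Matching vessels also argue against a general failure of drug uptake or staining.

A second concern is that epifluorescence collects light from vessels in and around the liver. Their induced CYP1A survives vehicle subtraction and could contribute to both readings. The effect is bounded, though, because a shared contribution cannot exceed the morphant value of 8. If it were 4, dependence would be 72/76, or about 95%, and if it were all 8, dependence would be 100%. This could make the estimate slightly conservative without altering its meaning.

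Finally, morpholino-related delay could leave a smaller liver with less signal. To account for the loss, the liver would have to be nearly absent or severely immature in larvae whose vessels respond normally. Nothing given suggests this, and a gross defect should be apparent when outlining the organ.

The figure to report is about 90% of the induced liver CYP1A immunofluorescence being AHR1A-dependent in AHR2-null larvae at 72 hours, with the interval calculated from the three clutch estimates. The remaining 10% should not be assigned to another hepatic receptor, since vascular light or slight residual AHR1A could supply it.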